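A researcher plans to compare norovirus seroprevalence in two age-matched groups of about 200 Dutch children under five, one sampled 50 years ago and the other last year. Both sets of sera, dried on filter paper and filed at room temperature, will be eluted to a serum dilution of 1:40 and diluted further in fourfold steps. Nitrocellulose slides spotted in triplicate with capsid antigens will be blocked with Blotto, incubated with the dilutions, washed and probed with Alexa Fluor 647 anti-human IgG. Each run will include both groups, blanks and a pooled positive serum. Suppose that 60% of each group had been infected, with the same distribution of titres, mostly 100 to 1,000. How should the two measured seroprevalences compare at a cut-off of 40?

The quantity to follow is IgG that can both leave the paper and still bind capsid. Both groups start with the same amount, and drying initially preserves most of it. Storage is where they diverge. Frozen IgG can last for decades, but on paper at room temperature it is exposed to oxygen and humidity, and it gradually oxidises, aggregates and cross-links. At elution, insoluble antibody stays in the paper, while some of what dissolves no longer binds and is washed off the slide. The nominal 1:40 dilution assumes full recovery. Blocking, probing and scanning treat both groups alike, and neither blanks nor pooled serum can reveal losses that occurred beforehand.

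A titre of 100 drops below the cut-off when recovery falls under 40%, and a titre of 1,000 when it falls under 4%. Substantial losses occur within a few years at room temperature, so fifty years could well cross both thresholds.

The old group should therefore read far below 60%, possibly near zero, while the recent group should read nearer 60%, perhaps somewhat under. This would mimic a historical rise in infection. Measuring eluted total IgG and antibody to a near-universal childhood antigen would expose the loss, but a trustworthy comparison needs sera archived frozen.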